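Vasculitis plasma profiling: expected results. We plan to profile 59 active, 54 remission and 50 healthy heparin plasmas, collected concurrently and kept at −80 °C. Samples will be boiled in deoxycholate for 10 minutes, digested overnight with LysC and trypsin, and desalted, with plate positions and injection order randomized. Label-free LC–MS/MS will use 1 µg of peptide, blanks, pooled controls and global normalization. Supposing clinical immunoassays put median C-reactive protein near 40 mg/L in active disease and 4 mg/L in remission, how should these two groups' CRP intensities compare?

I'll start with how much CRP reaches the column. Plasma holds roughly 70 g/L of protein, so 1 µg of digest contains about 0.6 ng of CRP at 40 mg/L and 0.06 ng at 4 mg/L. With a 23 kDa subunit, that is roughly 25 and 2.5 fmol, against some 8,000 fmol of albumin. CRP is far from saturating the detector, and its better peptides should be measurable at both levels on a modern instrument. The lowest remission samples may drop out, which would shrink the ratio if I ignored them, but the median should hold reasonably well.

Could storage, plate or run order imitate or hide the difference? The samples were collected concurrently, CRP is stable at −80 °C, and randomization spreads plate effects and drift across groups. I would expect shifts of tens of percent, whereas erasing this contrast needs a tenfold bias aligned with disease status. That is implausible here.

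I also wonder about normalization, since inflammation lowers albumin and raises other acute-phase proteins. Most plasma proteins change modestly, however, so the scaling might move by roughly 10–30%, which is again small beside tenfold.

I therefore expect CRP intensity to be clearly higher in active disease, with a median ratio near tenfold, or about 3.3 log2 units. Background at the low end may compress that somewhat, and individual patients will overlap, but the group difference should be unmistakable.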